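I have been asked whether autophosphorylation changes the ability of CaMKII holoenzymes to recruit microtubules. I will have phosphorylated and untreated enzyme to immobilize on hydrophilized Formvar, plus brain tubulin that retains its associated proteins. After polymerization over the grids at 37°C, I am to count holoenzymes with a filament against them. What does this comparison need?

The natural first attempt is to block once on ice and call every touching holoenzyme a recruiter. But microtubules attach to Formvar blocked that way with no enzyme present, so I could end up comparing two backgrounds.

I therefore need latex beads of similar diameter as a third sample, handled exactly like the enzymes. Their contact rate is my estimate of what happens by chance.

Once the samples are adsorbed, I will use ice-cold 10% goat serum for 10 minutes and ice-cold 5% bovine serum albumin for 3, both made in 20 mM Tris-buffered saline (pH 7.5). Next come a wash in chilled tubulin buffer and another 15 minutes of 10% serum, now at 37°C. Protease inhibitors go into each serum at 1:100. Even then, beads will collect a few microtubules.

Images of tubulin without enzyme will tell me whether it contains particles I must avoid scoring. I will pursue a phosphorylation effect only if one or both enzyme forms touch filaments plainly more often than the beads do.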